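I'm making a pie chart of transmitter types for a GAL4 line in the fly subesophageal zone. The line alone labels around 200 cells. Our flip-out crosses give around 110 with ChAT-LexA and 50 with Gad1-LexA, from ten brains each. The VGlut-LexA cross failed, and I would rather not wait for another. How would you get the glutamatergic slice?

The natural first move is to subtract 160 from 200 and call the last 40 cells glutamatergic. That requires both intersections to fall inside the parent pattern, yet each comes from another genotype with another reporter. They may label many additional cells, so your 55% and 25% slices are as unsupported as the remainder.

Build the chart from parent brains instead. Use in situ hybridisation for VGlut, ChAT and Gad1, since VGlut and ChAT antibodies mark cell bodies poorly. For each probe and brain, divide reporter cells carrying the transcript by all reporter cells.

If you plan to use the intersections later, repeat the failed cross under matched conditions and total all three. Such totals can come close to double the parent, though too few lines have been checked to predict yours. An excess points to overlap or outside labelling, which GABA staining can help distinguish. A total of 200 could still conceal offsetting errors.

For now, draw separate bars named by genotype, showing spread and sample size.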